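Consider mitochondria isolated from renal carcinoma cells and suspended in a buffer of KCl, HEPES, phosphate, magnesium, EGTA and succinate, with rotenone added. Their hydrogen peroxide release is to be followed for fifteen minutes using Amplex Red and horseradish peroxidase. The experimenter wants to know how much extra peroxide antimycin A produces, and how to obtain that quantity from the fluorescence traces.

Antimycin promotes superoxide formation at complex III. Superoxide becomes peroxide, which generates fluorescent resorufin, so slope measures release:

Extra release = (antimycin slope − vehicle slope) / fluorescence per picomole of peroxide standard.

In some intact renal carcinoma lines, glucose keeps MitoSOX nearly flat after 4–6 hours of rotenone plus antimycin. That finding varies between labs and warrants testing such cells with and without glucose. Here, however, the organelles are isolated and their buffer contains no glucose to remove. Keep the succinate buffer and subtract the slopes as usual.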